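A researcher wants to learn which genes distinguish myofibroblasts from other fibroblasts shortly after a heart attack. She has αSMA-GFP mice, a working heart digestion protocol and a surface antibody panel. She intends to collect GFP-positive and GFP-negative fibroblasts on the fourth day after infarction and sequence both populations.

**Question 1. What will her negative tube contain?**

It will probably contain most of her myofibroblasts. At day 4, expect about nine in ten green cells to contain αSMA, but only about one in five αSMA-containing cells to be green. The missed cells dilute expression differences, and the green minority may be unrepresentative. Tighter gates cannot reveal cells with no signal. By day 10, both proportions can exceed 90%. Reporter lag is the likely cause, but the evidence is limited to one line in infarcted hearts.

**Question 2. How can she measure the problem?**

She should co-stain GFP and intracellular αSMA in a day 4 pilot, gating out immune, endothelial and mural cells. Thresholds come from identically processed injured nontransgenic tissue, fluorescence-minus-one controls and uninjured fibroblasts.

She then records s, the fraction of αSMA-positive cells showing GFP; v, the fraction of GFP-positive cells containing αSMA; and p, the fraction of fibroblasts containing αSMA. Contamination of the negative gate is c = p(1 − s) / (1 − ps/v). It rises with p, so she should calculate it even if s is high.

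**Question 3. How should she then sort?**

Live GFP sorting is reasonable if s and v exceed 90% and c is below 10%, though these are only working targets. Otherwise, she can validate a later day, accepting different biology.

If day 4 is essential, she should apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. She then collects antibody-positive and antibody-negative fibroblasts, keeping green cells out of the latter. This workflow needs an RNA quality pilot and fixation-compatible extraction and libraries. If early cells must remain alive, she should describe them as reporter-positive versus mixed.

Before sequencing, she should check αSMA protein and Acta2 RNA in both fractions, especially the negative one. Rechecking GFP only tests the sorter.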